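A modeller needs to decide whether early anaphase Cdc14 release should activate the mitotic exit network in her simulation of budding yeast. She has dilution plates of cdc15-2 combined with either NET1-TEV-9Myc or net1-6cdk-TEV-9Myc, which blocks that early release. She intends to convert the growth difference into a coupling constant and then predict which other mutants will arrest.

A constant fitted now could have the wrong sign, which her predictions would inherit. Mutant growth reflects substitutions, tag, and their joint effect. Subtracting tagged wild type removes only the tag's separate effect, and the joint effect can outweigh the substitutions. She should install the substitutions scarlessly without the tag, sequence all of NET1, recross, and spot across the cdc15-2 temperature limit. Expect suppression, although evidence for the reversal is partly unpublished, so include the tagged strains alongside. Even suppression would not establish inhibitory coupling, because the substitutions may do other things.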